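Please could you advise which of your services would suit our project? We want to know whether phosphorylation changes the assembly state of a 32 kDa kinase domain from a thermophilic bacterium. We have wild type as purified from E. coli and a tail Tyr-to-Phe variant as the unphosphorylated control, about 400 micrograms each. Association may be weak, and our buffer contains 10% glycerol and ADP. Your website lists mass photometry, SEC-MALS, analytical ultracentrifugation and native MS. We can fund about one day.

We recommend sedimentation velocity analytical ultracentrifugation, which keeps weak complexes at equilibrium and fits into one day. Mass photometry needs too much dilution, SEC-MALS suits stable oligomers, and native MS would require changing your buffer.

Please add phosphatase-treated, repurified wild type as your unphosphorylated control (another 400 micrograms). In Wzc-like kinases, a tail tyrosine hydroxyl can bind the neighboring subunit, so Phe may break that contact just as phosphorylation does, hiding a real difference. Check both wild-type samples by intact mass first, since phosphorylation in E. coli varies.

We would run both at about 2, 0.6 and 0.2 mg/mL and the variant at 2 mg/mL (100 microliters in 3 mm cells), at 42,000 rpm and 20 °C. Interference optics avoid ADP absorbance, and we would correct for glycerol. Sedimentation coefficients rising with concentration would indicate reversible association, although assembly may differ at growth temperature.

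Please dialyze all three against the same buffer containing ADP and magnesium, and send 20 mL of dialysate.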